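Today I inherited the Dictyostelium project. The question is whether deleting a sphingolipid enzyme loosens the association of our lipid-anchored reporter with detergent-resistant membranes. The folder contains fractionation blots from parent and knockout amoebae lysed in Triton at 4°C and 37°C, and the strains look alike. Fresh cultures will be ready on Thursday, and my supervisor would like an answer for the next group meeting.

Reporting "no effect" now could mistake a saturated assay for a normal membrane. Nearly everything with some raft affinity pellets at 4°C, and nearly all of it dissolves at 37°C. Neither leaves much room for a difference to show.

So Thursday's priority is finding where the parent begins to lose its grip. I'll try 20°C and a few degrees either side, because that figure has little backing and may not suit amoebae. Once chosen, the temperature stays fixed, as do the 1% Triton and the 10-minute incubation. The bench won't do, since drift near the transition could pass for a phenotype.

Next come three separately grown batches of each strain, extracted cold, intermediate and warm. From equally loaded fractions I'll calculate pellet over soluble intensity, with background removed, and apply Welch's test to the intermediate values. Free GFP in a pellet would warn me of poor lysis or carryover.

If only the middle condition releases more reporter from the knockout, I'll write "weakened but not abolished" and check localization under the microscope.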